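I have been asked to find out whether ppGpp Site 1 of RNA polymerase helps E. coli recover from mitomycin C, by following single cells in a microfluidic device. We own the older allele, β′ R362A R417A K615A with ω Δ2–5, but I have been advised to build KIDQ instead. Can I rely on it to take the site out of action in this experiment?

With only the older strain, I risk dismissing a site that matters. Its defect is modest under ultraviolet light, phleomycin and 4-nitroquinoline 1-oxide, all of which kill KIDQ nearly as readily as ppGpp-free cells.

I can trust KIDQ at the level of the enzyme. Making β′ K615A, I619A, D622A and Q623A, without touching ω, removes appreciable ppGpp binding and response during elongation. Whether it will track the null under mitomycin C in our background is something I have to check.

That takes four strains: the parent, KIDQ, ΔrelA ΔspoT and the combination. I will plate them first at doses that leave countable survivors. If KIDQ lies near the null and makes the null no worse, I can attribute most of the protection to Site 1. If either allele looks mild, I will compare its binding or ppGpp-induced pausing with wild type before interpreting it. Amino acid starvation is no use for validation, since that response depends on Site 2.

I will build KIDQ and do the plating before loading the device.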